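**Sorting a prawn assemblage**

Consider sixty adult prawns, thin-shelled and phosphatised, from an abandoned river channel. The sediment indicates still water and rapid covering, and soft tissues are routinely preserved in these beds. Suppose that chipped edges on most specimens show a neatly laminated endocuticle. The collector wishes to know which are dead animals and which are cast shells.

A rule borrowed from lobsters would make every laminated specimen a carcass. Thin-shelled prawn moults, however, can keep their lamination down to the fine inner laminae. The evidence is limited to phosphatised adults of one freshwater species, so in another prawn this is a risk, and the rule needs validating before use.

Sorting by muscle is workable, although its accuracy is not established. It requires beds that routinely preserve muscle, as these do.

Search each fossil under visible and 365 nm ultraviolet light. Cuticle and muscle both glow, so distinguish them with emission spectra from spots of about 1 mm², placing a 410 nm long-pass filter before the detector. Normalise each spectrum to its maximum and compare it with known tissues from the deposit. Phosphatised muscle can show an extra broad band at 500–700 nm.

Given this quiet, rapid burial, a missing carapace supports moulting if the remaining body is articulated. Score specimens with body muscle as carcasses and those with cuticle alone as probable moults, and leave doubtful ones unassigned.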